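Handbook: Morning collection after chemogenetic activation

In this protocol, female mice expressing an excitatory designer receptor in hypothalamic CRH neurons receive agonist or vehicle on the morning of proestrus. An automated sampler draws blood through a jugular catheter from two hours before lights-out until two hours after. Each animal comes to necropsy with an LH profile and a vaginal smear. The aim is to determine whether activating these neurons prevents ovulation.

1. Remove both oviducts with the ovary and a uterine stub 16 to 17 hours after the expected LH peak. Keeping them intact protects the lower segments.
2. Check that vehicle controls have swollen ampullae holding cumulus-enclosed oocytes, which validates the collection time.
3. Puncture swollen ampullae in buffered saline and count.
4. **Whenever an ampulla is flat or empty, needle open the whole oviduct, logging oocyte number and location.** Oocytes released early may already have moved on. Even dense automated sampling says nothing about events before its first draw.
5. Enter ampullary oocytes as roughly on time and lower ones as probably early. Reserve "none detected" for two fully searched, empty tubes, remembering that later ovulation is possible. Flag torn tubes, which can lose oocytes.
6. Score LH independently, against the proestrous morning mean plus three standard deviations, because surge and ovulation results can disagree. Smears reflect estradiol and cannot arbitrate.
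7. Verify apparently early cases by collecting sooner in another cohort, since location is indirect evidence and their frequency in this design is unknown.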